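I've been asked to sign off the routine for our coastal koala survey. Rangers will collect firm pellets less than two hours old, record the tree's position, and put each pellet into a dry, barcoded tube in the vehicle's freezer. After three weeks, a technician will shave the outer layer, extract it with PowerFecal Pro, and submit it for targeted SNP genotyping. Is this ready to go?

The step I keep returning to is the shaving. We want only the outermost skin of an object, yet we mean to store the whole thing and pare that skin away afterwards. A blade probably misses some of any layer so thin, and takes a good deal of the underlying material too. Liquid moving over the surface should be more selective, though that explanation is unproven.

For us the skin is shed gut cells, and underneath is eucalyptus residue. Whatever the mechanism, frozen and shaved koala pellets leave something like two loci in three uncalled, however fresh they were. We would discard animals that the rangers had sampled perfectly well. A total DNA reading wouldn't warn me, since it counts microbes and diet too.

It isn't ready, then. The pellets need to be shaken in lysis buffer at the tree. I'll replace the dry tubes with wide ones prefilled with 800 µL of CD1. Rangers will add one pellet, shake without breaking it, remove it, and freeze the wash at −20°C. The technician will extract from the liquid alone, on the same schedule. Before the season, I'll settle shaking time and force in a small pilot, judged by uncalled loci, and teach everyone the same motion.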